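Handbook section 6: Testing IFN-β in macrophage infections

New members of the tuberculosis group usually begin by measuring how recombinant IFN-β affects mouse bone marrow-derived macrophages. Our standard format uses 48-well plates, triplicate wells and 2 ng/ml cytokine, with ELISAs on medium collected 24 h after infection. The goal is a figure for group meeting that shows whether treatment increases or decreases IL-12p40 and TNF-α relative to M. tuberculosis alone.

1. Write a prediction for each dosing time. Expect less p40 and TNF-α when IFN-β precedes infection by 0–2 h, and more at 8–12 h. Reasoning from IL-10 induction alone gets the second case backward.
2. Dose at 12, 8, 4, 2 and 0 h, then infect and harvest together. This keeps infection length constant.
3. Apply one washout rule throughout, or early and continued exposure become confounded.
4. Divide each result by its matched untreated infected control. Plotting these ratios shows where the effect changes direction.
5. Confirm suppression at 0 h before claiming a reversal, because both directions must appear in one experiment.
6. Also assay IL-10 and IL-1β as checks. IL-10 should rise on both schedules, while IL-1β suppression should merely fade.
7. Compare fold changes when removing IL-10 signaling, because the baseline rises.
8. Treat interferon receptor knockouts as a separate question, since without IFN-γ they too make less p40 and TNF-α.
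9. Repeat with fresh marrow, as the reversal rests on little evidence. Label the figure "p40", which does not establish bioactive p70.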